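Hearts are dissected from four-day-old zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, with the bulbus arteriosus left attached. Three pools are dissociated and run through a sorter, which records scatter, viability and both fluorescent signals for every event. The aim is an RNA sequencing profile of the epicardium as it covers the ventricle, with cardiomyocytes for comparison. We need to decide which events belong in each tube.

Begin with the tissue. Suppose it contains V ventricular epicardial cells and O outflow tract epicardial cells. Both groups have green nuclei. If they are recovered equally well, collecting all green cells gives an outflow tract share of O/(O+V).

Now add the red channel. At this stage, a fraction f of the ventricular cells carries enough weak mCherry signal to cross the threshold. The customary requirement that epicardium be mCherry-negative leaves only (1−f)V of them. If outflow tract cells pass, their share becomes

O/[O+(1−f)V].

For illustration, take three ventricular cells for every outflow tract cell and let f be two thirds. The share doubles from a quarter to a half. A gate intended to improve purity has changed which anatomy is sampled. General epicardial markers will miss this because both regions express them, although the regions differ in origin and genetic requirements.

The distortion vanishes when no ventricular cells are excluded, which leads to the procedure.

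1. Fix thresholds with nonfluorescent and single-color hearts, then display mCherry for every live, green singlet.
2. Image intact hearts of the same age with confocal settings sensitive to dim red. In single optical sections, distinguish epicardium from underlying muscle, and count green-only and double-positive cells in each region. This estimates V, O and f.
3. If the double-positive cells are epicardial, collect them with the green-only cells or in their own tube. Take red, EGFP-negative cells as cardiomyocytes.
4. Compare the sorter's double-positive fraction among green cells with the imaging prediction, fV/(O+V). A large excess suggests doublets.
5. Verify enrichment of postnb, wt1a and aldh1a2, and depletion of sarcomeric transcripts, against the cardiomyocytes.

Notice that O remains even with an inclusive gate. For a purely ventricular profile, cut off the outflow tract before dissociation.

The evidence for this model is narrow. The makeup of the green-only fraction is inferred, and neither f nor the source of the signal is established, so use your own counts.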